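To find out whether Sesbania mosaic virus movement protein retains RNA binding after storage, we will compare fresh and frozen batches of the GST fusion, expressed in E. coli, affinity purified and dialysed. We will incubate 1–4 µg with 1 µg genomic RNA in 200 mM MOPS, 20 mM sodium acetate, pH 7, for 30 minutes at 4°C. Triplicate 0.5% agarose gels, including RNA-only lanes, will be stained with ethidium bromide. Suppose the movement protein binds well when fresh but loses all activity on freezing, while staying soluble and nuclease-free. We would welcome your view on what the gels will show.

If these gels misled you despite clean RNA-only lanes, the cause would probably have arrived with the protein. Co-purified E. coli nucleic acid could stain and resemble a complex. However, it would be similar in both batches and would not remove the free genomic RNA band, so following that band protects the comparison. A protein-only lane would identify any such background.

Inactive protein might also trap RNA in the wells. That would have to capture much of a microgram to disguise the loss of binding, which is unlikely for soluble protein with no remaining affinity.

Could there be too little protein for a visible shift? One microgram of this roughly 4 kb RNA is about 0.7 pmol, so you have roughly 30 to 120 fusion molecules per genome. That should be ample for a good binder.

I expect the fresh batch to deplete the free RNA progressively from 1 to 4 µg, giving a slower band or smear, possibly with material in the wells. The frozen batch should leave intact RNA running like the RNA-only control at every dose, so the loss of activity should be clear.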